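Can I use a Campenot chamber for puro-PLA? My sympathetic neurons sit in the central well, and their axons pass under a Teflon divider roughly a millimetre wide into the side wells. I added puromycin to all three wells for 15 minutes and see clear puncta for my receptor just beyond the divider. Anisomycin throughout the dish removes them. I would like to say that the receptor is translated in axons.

So far, its origin is unresolved. Fast transport can cover a millimetre in that time, so somatic products could contribute, and anisomycin everywhere suppresses both sources. Repeat with puromycin only in the side wells, keeping their fluid level lower, and confirm that cell bodies remain unlabelled. In sister dishes, label only the centre, now with its level lower, and count axonal puncta to measure crossover. Match the pulses and fix immediately. With dark somata, axon-only signal above an axonal inhibitor control supports local translation, especially if it also exceeds the crossover signal.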